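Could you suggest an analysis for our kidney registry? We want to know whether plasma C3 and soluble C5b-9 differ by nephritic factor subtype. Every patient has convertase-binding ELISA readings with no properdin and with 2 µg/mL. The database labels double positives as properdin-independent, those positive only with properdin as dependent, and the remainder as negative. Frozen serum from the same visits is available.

Most people would begin by comparing the markers across the three existing labels. However, your independent group may include properdin-inhibited antibodies. These can keep about half their binding at 2 µg/mL, which is below circulating levels, yet show no stabilization in whole serum. Including them could blur a real difference.

Rebuild the groups first, retesting the negatives too. Using equal parts patient and normal serum, form convertases on rabbit erythrocytes with C5 blocked, then develop lysis separately. Follow decay with and without a properdin inhibitor. When each condition's control has reached background, express lysis relative to matching pooled normal serum. Count ratios more than three standard deviations above the healthy donor mean as positive.

Label patients independent if positive both ways, dependent if positive only unblocked, and inhibited if positive only blocked. Confirm with purified immunoglobulin in normal and properdin-depleted serum, and support the labels with an ELISA properdin titration against typed references.

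Then compare markers, keeping inhibited carriers separate because their clinical significance is unknown. Anyone you cannot retest remains undetermined.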